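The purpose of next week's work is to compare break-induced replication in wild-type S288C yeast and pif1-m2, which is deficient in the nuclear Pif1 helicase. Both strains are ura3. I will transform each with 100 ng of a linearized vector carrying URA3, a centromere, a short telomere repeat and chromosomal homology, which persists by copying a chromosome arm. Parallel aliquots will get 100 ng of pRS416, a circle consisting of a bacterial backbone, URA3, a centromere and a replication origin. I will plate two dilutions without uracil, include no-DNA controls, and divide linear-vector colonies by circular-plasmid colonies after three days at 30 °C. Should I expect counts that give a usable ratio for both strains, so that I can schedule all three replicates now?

The ratio needs a dependable denominator, so the first question is whether pif1-m2 can maintain pRS416. Nuclear Pif1 helps with long-range repair synthesis and certain hard-to-replicate sequences, but a small centromeric circle is copied by ordinary forks from its own origin and has no ends to repair. The allele also preserves mitochondrial Pif1, so the cells retain respiration and grow well enough to form colonies in three days. Any general difference in DNA uptake affects both aliquots and largely cancels on division.

The numerator could be small because Pif1 supports break-induced replication. At a routine lithium acetate efficiency of 100,000 to a million transformants per microgram, 100 ng of circle gives 10,000 to 100,000 colonies. If, for illustration, the linear vector yields a tenth of that and the mutation costs another tenfold, 100 to 1,000 colonies remain per transformation. A count of 100 carries about 10 percent sampling error, which is small beside a severalfold defect. Two dilutions give reasonable room to cover this range.

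Colonies might also arise without copying the arm. Pif1 inhibits telomerase at breaks, so the mutant adds new telomeres more readily. However, healing remains inefficient at ends lacking telomere-like sequence, and the vector's telomere repeat serves the opposite end from the one that invades the chromosome. A capped fragment would also need its own working origin to persist. Such events, like recircularization, should be a minority and might slightly soften the measured defect without making the ratio unusable.

Background growth is the remaining possibility. Standard ura3 alleles revert rarely or never, and the no-DNA plates would expose reversion or contamination. Repair of the chromosomal marker from the vector should be much rarer than recombination directed by its free homologous end.

Usable counts are very likely for both strains, with a lower ratio expected in pif1-m2. None of these risks warrants a separate pilot or a change of design, so all three replicates can be scheduled now as planned.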